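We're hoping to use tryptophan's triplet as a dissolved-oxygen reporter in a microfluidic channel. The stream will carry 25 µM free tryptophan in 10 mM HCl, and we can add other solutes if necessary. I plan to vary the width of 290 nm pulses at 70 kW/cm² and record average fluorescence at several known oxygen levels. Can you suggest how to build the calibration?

Normally you would fit each curve as a decay and plot triplet relaxation rate against oxygen. But in unbuffered acid near pH 2, tryptophan excited this strongly gains fluorescence across 0.5–10 µs, and that gain may obscure the relaxation you need.

A trace of buffer won't stop it, whereas 40 mM HEPES reduces it to insignificance. Since additives are allowed, you can avoid modeling proton exchange. Put 40 mM HEPES in both the standards and the stream, readjust to pH 2, confirm that the gain has disappeared at full irradiance, and calibrate in that medium.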